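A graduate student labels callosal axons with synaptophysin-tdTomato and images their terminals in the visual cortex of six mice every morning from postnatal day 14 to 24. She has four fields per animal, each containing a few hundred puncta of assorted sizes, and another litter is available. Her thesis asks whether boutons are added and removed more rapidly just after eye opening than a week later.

**1. Can she score additions and removals by pairing puncta between mornings?**

No. At these ages, puncta shift, divide and fuse over minutes, and one that changes place is scored as both removed and added. Both rates come out too high, probably most in the youngest mice, where travel is greatest. That alone could create the decline she is looking for.

**2. Would keeping only big puncta, or searching farther for each partner, solve this?**

Neither would. Roughly a tenth of big puncta may move within five minutes, and a broader search picks up neighbors. The resulting daily error has not been quantified, so she should check displacements in her own preparation.

**3. What should she measure?**

Her morning stacks give density, D = count/volume, which rearrangement inside a field leaves intact. Using constant detection settings and sessions of comparable clarity and brightness, she should report 100 × (D₂ − D₁)/D₁ per field as net change. In the next litter, she should track puncta at both ages in stacks taken 30 seconds apart for up to half an hour, reporting movement, splits and merges separately.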